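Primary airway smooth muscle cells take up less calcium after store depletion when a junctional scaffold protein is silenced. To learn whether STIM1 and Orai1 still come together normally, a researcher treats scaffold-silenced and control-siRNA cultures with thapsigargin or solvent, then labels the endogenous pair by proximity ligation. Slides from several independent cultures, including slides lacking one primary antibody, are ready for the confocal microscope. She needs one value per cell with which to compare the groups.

The customary value is the number of dots, but it gives a dot the same score however large it becomes. When STIM1 and Orai1 cluster, dots sometimes expand with no gain in number, so an unchanged count does not establish unchanged association. Crowded amplification products may be merging, though this is untested. Other laboratories see clear increases in number, and you must determine which pattern your own cultures follow.

**Prepare comparable images.** Compare only slides processed together and amplified for the same time. Image below saturation, with the smallest dot spanning several pixels. Follow one rule for choosing planes or projecting stacks, and remember that projection can join dots lying above one another.

**Preserve whole dots.** Trace cells without looking at the ligation signal, then remove background. Because area depends on threshold, hold a single value throughout each experiment. Set it from the single-antibody slides and make sure resting dots remain visible. Run Analyze Particles in Fiji inside each outline, with a lower size cutoff for noise. Watershed, circularity filters and a narrow upper cutoff must stay off, or enlarged dots will be broken up or lost.

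**Take all the measurements.** Export number, total positive area and integrated intensity, and calculate:

Mean dot area (µm²) = total positive area / number of dots.

A cell without dots has no mean area.

**Let the controls decide.** This choice matters most. Using only control-siRNA cultures, identify the measure that most reliably separates thapsigargin from solvent, estimate its response, and designate it as primary. Only then calculate the response in silenced cells and compare the two responses across independent cultures.

**Test the interpretation.** Repeat the analysis at slightly higher and lower thresholds, look for agreement between area and intensity, and ask whether the result parallels calcium entry. Report any area change as a relative change in proximity, since it does not reveal how many complexes formed.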